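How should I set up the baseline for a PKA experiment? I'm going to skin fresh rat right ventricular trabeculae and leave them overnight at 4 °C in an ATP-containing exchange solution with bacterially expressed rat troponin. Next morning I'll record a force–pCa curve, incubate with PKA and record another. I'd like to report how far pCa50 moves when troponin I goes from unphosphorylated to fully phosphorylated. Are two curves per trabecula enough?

The usual approach treats the first curve as unphosphorylated, but this exchange only halves troponin I phosphorylation, leaving about 0.9 mol Pi/mol. Your PKA step would start partway to its endpoint.

Run a Phos-tag troponin I blot straight after exchange and after a mock experiment without PKA. If phosphate remains, or you can't blot, apply lambda phosphatase just before the first curve: 3,000 units/mL for one hour at room temperature, in EGTA-free rigor buffer with 1 mM MnCl₂. Wash in relaxing solution, then measure each trabecula's PKA shift from its own treated baseline.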